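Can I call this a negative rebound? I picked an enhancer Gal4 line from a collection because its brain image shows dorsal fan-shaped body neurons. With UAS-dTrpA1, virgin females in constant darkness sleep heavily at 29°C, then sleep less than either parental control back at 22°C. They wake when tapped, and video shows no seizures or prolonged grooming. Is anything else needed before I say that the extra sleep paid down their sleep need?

You chose the line from a brain image, but dTrpA1 acts wherever Gal4 is expressed, and many such lines also label the ventral nerve cord. Brain neurons could induce the sleep while cord neurons cause the later reduction. Your tapping and video help establish sleep, but neither they nor the parental controls locate the responsible cells. Do this next.

1. Cross the driver to UAS-dTrpA1 and to a stock carrying UAS-dTrpA1 plus tsh-Gal80, which represses Gal4 in the cord. Prepare driver-only and effector-only controls with and without Gal80.
2. Image GFP in brains and cords from both backgrounds at identical settings. The cord should lose its signal and the fan-shaped body cells should keep theirs. Otherwise the behaviour will be ambiguous, and a target expressing tsh rules this approach out.
3. Run everything together through baseline at 22°C, 24 hours at 29°C and at least one full recovery day. Stay with virgin females in darkness, since sex and lighting can alter the phenotypes.
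4. Calculate (experimental sleep − its baseline) − (control sleep − its baseline) for each phase. Test whether Gal80 changes each effect. Being significant in one background and not the other does not establish a difference.

If induction survives but the reduction disappears, the reduction requires tsh-expressing cells, probably in the cord, and should not be called rebound. Make sure induction is comparable, since weaker induction could shrink a true rebound too. If both survive, homeostasis remains possible but unproven. If both vanish, you cannot assign either to your brain target alone.

Survival also doesn't single out the fan-shaped body. For that, activate drivers sharing your off-target expression but lacking the target. Cha-Gal80 is a poor shortcut because it can remove both phases without separating them.

The evidence for this dissociation is thin and real rebounds exist, so your cross could go either way.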